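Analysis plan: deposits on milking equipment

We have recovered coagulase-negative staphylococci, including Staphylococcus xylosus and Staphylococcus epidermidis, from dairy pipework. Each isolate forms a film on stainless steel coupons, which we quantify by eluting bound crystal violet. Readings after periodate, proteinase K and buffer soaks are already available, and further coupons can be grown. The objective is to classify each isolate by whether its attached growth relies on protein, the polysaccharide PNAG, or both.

Conventionally, a film that withstands periodate and yields to protease is classed as protein-only, but this can conceal mixed matrices. PNAG-dependent S. epidermidis films can withstand periodate, probably because opening sugar rings does not sever the chain. A responsive control strain does not exclude this.

Classification will therefore rest on dispersin B, which cleaves PNAG. Washed replicate coupons will receive dispersin B (20 µg/ml, 30 minutes, 30°C), proteinase K (100 µg/ml, two hours, 37°C), or matched buffers. Percentage removal will be 100 × (1 − treated/control) after sterile-coupon blank subtraction, judged against replicate scatter and known PNAG-dependent and PNAG-independent strains.

Removal by both enzymes will be scored as mixed, and by dispersin B alone as PNAG-dependent. Removal by protease alone will count as PNAG-independent if an anti-PNAG dot blot is negative. Films resisting both will remain unresolved.

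Periodate resistance varies between laboratories, with some seeing none, and its extent on steel or in other species is uncertain. We will repeat periodate alongside the enzymes and count blot-positive isolates that resist it but detach with dispersin B.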